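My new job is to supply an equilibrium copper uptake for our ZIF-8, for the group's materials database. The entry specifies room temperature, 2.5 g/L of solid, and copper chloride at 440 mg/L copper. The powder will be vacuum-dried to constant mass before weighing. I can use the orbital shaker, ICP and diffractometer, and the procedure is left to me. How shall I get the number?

Solvent in the pores won't distort the mass, given the drying. But I have to choose when to call the experiment finished, with a solid that may not last through it. My instinct says that stopping early can only underestimate. That depends on the binding sites persisting: if they are dismantled after filling, their contents can go back into solution.

Here the perishable sites belong to ZIF-8, so a quick reading could put an inflated figure in the database, with reassuringly small error bars.

In conditions like these, its copper uptake can overshoot, ending a fifth to a quarter under the half-hour value even when sorbent is in excess. A weak hold on copper and a collapsing lattice are probably to blame. Published results don't all agree, so I need my own curve.

I'll prepare triplicate tubes of 25 mg in 10 mL for 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and 6 and 24 hours, separating each immediately. I'll watch for copper rising again, and check the final solid by diffraction. The entry will give the mean of the agreeing late points, their contact times and any phase change, with any peak marked as transient.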